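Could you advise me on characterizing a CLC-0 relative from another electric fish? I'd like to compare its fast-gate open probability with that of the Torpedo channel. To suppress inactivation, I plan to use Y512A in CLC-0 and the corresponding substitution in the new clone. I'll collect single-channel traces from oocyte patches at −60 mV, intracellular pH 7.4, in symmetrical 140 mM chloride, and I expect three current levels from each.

The customary analysis skips the visible gaps and averages what is left, but it can count extra closures as fast gating. In CLC-0 under your conditions, Y512A still closes both pores frequently, and some of those events disappear into the tail of the roughly 10 ms fast closures. The resulting underestimate could pass for a species difference. The brief events probably reflect the slow gate, with a possible contribution from an extra closed state in each pore.

Use C212S for CLC-0 if you can, as it leaves essentially no closures over 100 ms. If that cysteine is conserved, try the equivalent in your clone. The mutant comparison is not established for other CLC channels, so test its behavior as follows.

1. Scan a 5 Hz filtered copy of every record for prolonged closures.
2. Idealize another copy at 100 Hz, making sure the three levels are resolved.
3. Total the times with zero, one and two pores open, and find Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
4. Plot zero-current dwell times. A record passes if they form one exponential and the level occupancies fit (1−Po)², 2Po(1−Po) and Po². This can reveal extra closures, but cannot tell you what produces the brief ones.
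5. For either CLC-0 mutant, confirm the 10 ms fast duration and remove zero-current events beyond 50 ms, deducting them from total time. This is a workable boundary, although shorter slow closures escape it.
6. For the relative, use the uncut record if it passes. If it fails, begin with a cutoff of five times its own fast zero-current time constant, treating that as a first attempt.
7. Recalculate Po and repeat step 4 on the cut data.
8. Report the fraction of time excluded and how Po moves with cutoffs of 40 to 100 ms, scaling that range to the relative's kinetics.

Where cutting makes a record pass, use the cut value in your species comparison. Where a mismatch or clear second component persists, fit additional closed states before comparing the channels.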